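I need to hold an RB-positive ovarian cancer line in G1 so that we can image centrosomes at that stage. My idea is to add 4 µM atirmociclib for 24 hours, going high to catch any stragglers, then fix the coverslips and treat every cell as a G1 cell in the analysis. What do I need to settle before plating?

Going high might spoil the synchrony. Atirmociclib accumulates some lines in G2/M, and in prostate cancer cells several proliferation markers partly rebound at 4 µM. Ovarian cells could do either. Whether or not other CDKs are responsible, I need the same check: triplicates with vehicle, 0.3, 1 and 4 µM for 24 hours, split for DNA staining and marker blots, with RB-deficient and AU2-94 controls. If bands return, G2/M rises or RB-deficient cells grow poorly, I will image at a lower dose giving low markers and G1 arrest.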